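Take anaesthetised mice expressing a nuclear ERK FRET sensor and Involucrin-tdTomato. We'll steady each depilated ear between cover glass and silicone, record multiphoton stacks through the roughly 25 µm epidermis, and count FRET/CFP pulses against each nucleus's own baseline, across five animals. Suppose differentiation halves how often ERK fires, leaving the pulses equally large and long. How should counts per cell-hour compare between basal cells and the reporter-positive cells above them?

Let's picture what a keratinocyte goes through. The hair above it is removed, the mouse is anaesthetised, and the ear is held against glass while a laser passes every few minutes. The cell keeps its neighbours and the blood supply beneath it. Differentiation takes days, so over a few hours it almost always stays in the class we assigned.

Could the handling change its firing? Depilation can irritate skin and activate ERK, while pressure or cooling could dampen signalling. To erase a twofold difference, these would have to affect one layer much more than the other, or drive strong waves through both. That is plausible in injured skin but unlikely in a gently held, warm ear. We can depilate a day or so ahead and check that blood still flows.

Now let's follow the light leaving that cell. A basal nucleus lies deeper, so its signal is somewhat dimmer, and cyan and yellow light scatter slightly differently. But our two populations are only roughly 10 to 15 µm apart, well within the reach of multiphoton imaging. A steady difference in channel transmission multiplies baseline and peak alike, so it cancels when we compare each nucleus with itself. Depth would have to bury about half the basal pulses in noise to erase the difference, which is unlikely across so little tissue.

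The upper cell also contains tdTomato, which could leak into the FRET channel and reduce its apparent fractional rise. With a suitable yellow bandpass filter that leak should be small, and it would cost us counts only for pulses already near threshold.

We should therefore count about twice as many pulses per cell-hour in basal cells as in the reporter-positive cells above them. Because the pulses are equally large and long, we should detect a similar fraction in both, preserving the ratio of roughly 2:1.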